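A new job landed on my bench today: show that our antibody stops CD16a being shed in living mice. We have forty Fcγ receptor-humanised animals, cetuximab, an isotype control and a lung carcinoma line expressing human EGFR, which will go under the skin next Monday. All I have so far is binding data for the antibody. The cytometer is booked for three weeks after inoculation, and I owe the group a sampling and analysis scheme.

The choice of cells matters most. My instinct is to digest the tumours, where NK cells meet coated targets. But surface CD16a depends on production and internalisation as well as cleavage, and tumour NK cells and macrophages can end up with less of it under a combination that is restraining growth. Receptor engagement or TGF-β might be responsible, though that is unproven. Blood NK cells lose CD16a with cetuximab and keep it when shedding is blocked, so they will be my primary readout. Blood monocytes may lose nothing, which would leave me nothing to rescue.

1. I will assign ten mice each to isotype, cetuximab, blocker and combination, giving 0.1 mg of each antibody on days 5 and 6, then weekly.
2. Before harvest, I will confirm that my anti-human CD16 clone does not compete with the blocker.
3. On day 21, I will take anticoagulated blood, lyse the red cells and stain promptly in the cold.
4. I will gate live CD45⁺CD3⁻NK1.1⁺ singlets and exclude myeloid cells. CD16 stays out of that definition, or I would discard the very cells that shed it.
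5. With positivity set by fluorescence-minus-one, I will plot 100 × CD16a⁺ NK cells / all NK cells per mouse.
6. I will check that cetuximab lies below isotype, and only then ask whether the combination lies above cetuximab.

This first run will serve as my pilot for sizing both differences before I set acceptance limits. If it is unclear, I will stimulate NK cells with PMA and see whether the blocker retains surface CD16a while reducing the soluble form. Cells with non-cleavable CD16a can tell me whether it dims staining by itself.

The blood and tumour contrast rests on one model, blocker and time point. Another opsonising antibody might even raise blood CD16a, so each new partner needs its own check.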